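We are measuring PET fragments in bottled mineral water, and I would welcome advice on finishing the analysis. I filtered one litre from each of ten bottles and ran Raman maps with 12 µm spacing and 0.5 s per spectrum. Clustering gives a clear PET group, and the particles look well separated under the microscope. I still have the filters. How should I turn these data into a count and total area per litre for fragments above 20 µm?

Put the filters back under the microscope, measure the fragments optically, and identify each with one longer spectrum. At half a second, the weak signal near edges often fails to join the PET cluster. Some fragments vanish entirely, while others break into several patches. You could be missing about half the fragments and two thirds of their area.

1. Secure each filter flat so that it stays in focus, and take darkfield images in which your smallest fragment occupies more than about 50 pixels.
2. Apply a gentle blur and threshold at the Gaussian-weighted local mean minus a constant. Run large and small particles separately, trying windows of 49 and 9 pixels first. A single global cutoff can overlook many particles.
3. Mark several images by hand. Choose the windows, constants and size boundary that give the lowest mean relative error across count, total area and summed Feret diameters. Tally spurious and missed particles separately, since a correct total can conceal both. Expect some disagreement even between experienced markers.
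4. Aim at each particle's centre, or well inside the material if it is bent or hollow. Record about 20 s and search your library. Try several positions on a few particles to check that one is representative.
5. Count the confirmed PET fragments and total their optical areas. If there are too many, select n at random from the N detected and scale both totals by N/n. For a whole filter, these are your values per litre.

Particles with little optical contrast or mixed composition may still need careful mapping.

Other groups have had varying results, so find out how your own maps performed. Lay them over the images, merge patches belonging to one fragment, and take longer spectra wherever a visible particle lacks an assignment. Your area recovery is mapped PET area divided by confirmed optical PET area. Until then, describe the map totals as probable underestimates, and do not multiply them by my rough figures.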